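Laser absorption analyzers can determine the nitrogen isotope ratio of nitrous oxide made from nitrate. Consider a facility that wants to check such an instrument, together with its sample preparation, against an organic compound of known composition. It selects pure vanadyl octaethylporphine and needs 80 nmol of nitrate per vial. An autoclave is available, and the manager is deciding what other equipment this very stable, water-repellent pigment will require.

No ultraviolet reactor should be needed for this compound, whichever detector follows. Its reputation for resisting persulfate appears to come from insufficiently basic reagents, although that explanation remains unproven. Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M, respectively. Heat 20 nmol of thoroughly dried pigment with 1 mL in a tightly capped vial, initially autoclaving for 55 minutes at 120°C. Almost all its nitrogen should become nitrate. Independent confirmation is scarce, so verify that roughly 80 nmol remains after subtracting the blank.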